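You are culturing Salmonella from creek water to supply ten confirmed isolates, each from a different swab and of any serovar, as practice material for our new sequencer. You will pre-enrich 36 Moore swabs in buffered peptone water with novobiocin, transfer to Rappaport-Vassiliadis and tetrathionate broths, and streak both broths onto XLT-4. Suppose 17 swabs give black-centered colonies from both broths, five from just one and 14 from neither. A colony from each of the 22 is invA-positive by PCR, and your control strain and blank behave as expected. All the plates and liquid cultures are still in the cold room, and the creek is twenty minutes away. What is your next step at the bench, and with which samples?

You need ten isolates from separate swabs, and you have 22 candidates with no restriction on serovar. What matters now is whether those candidates are really Salmonella and whether they will give clean DNA.

A black center reports hydrogen sulfide production, which some Citrobacter and Proteus can also manage. XLT-4 suppresses much of that competition, though, and those organisms wouldn't be expected to carry invA. The PCR responds to target DNA from any source, including contamination, but your blank and control behaved, and the results agree with the colony appearance. Widespread misidentification looks very unlikely.

Neither result tells you that a colony contains only Salmonella. An inhibited neighbor can survive beneath it on selective agar, remain invisible to the PCR and then grow in the broth you use for extraction. That could give mixed reads, and ordinary purification deals with it.

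The 14 negative swabs might conceal strains that make little sulfide, and the five that were positive from one broth may reflect low numbers or different tolerance of the enrichments. Those would matter for a prevalence survey, but they don't affect your supply. Recovering the same strain from several swabs is also acceptable for sequencer practice. Returning to the broths or the creek would therefore add work without filling any gap.

Take the existing plates for twelve of the 17 swabs that were positive from both broths, giving yourself two spares, and streak the PCR-tested colony from each onto nonselective agar such as tryptic soy. Incubate overnight at 37 °C under your usual containment. Check that growth is uniform, restreaking any mixtures, and repeat invA on the single colony you carry forward, especially if the original was used up and you picked a neighbor. Then freeze stocks and extract DNA from ten. I'm very confident that the plates already in your cold room will supply everything you need.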